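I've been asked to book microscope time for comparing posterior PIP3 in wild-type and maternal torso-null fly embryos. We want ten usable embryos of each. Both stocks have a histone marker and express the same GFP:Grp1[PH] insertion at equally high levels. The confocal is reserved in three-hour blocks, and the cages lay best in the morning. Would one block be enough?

Unequal sensor expression is the obvious concern, but these stocks are matched.

What affects the booking is that I'm measuring a loss with an indicator that remains abundant. When its target dwindles, an indicator may lodge elsewhere and keep the old pattern alive. One block would cover quick whole-embryo pictures, but this sensor still lights the poles without Torso, and can spread, perhaps on other phosphoinositides. I could leave with twenty pictures wrongly suggesting that nothing falls.

So I have to budget for movies that give membrane-to-cytoplasm ratios in separate pole buds. Each embryo goes posterior end down, with a 20 µm stack every 30 seconds, covering cycle 10 metaphase and the 300 seconds before it. What little evidence there is shows mutants lower at metaphase but not 150 seconds earlier, so I'll align on metaphase and test there. Buds are averaged per embryo, which means twenty complete movies. Allowing perhaps half an hour each for mounting, waiting and filming, I'll reserve four blocks, and a fifth to replace movies that miss metaphase.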